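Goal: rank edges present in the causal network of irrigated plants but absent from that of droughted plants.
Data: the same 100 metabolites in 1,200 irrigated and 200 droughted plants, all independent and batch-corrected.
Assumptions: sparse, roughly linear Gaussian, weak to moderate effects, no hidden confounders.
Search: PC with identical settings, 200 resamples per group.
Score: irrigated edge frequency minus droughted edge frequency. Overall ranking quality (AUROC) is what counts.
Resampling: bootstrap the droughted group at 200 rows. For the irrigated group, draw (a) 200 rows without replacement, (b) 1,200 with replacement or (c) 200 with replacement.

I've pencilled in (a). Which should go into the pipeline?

The attraction of drawing 200 irrigated rows is that it roughly equalises power. With 1,200 rows, a weak edge shared by both groups can appear reliably under irrigation and only sporadically under drought, earning an undeserved high score. That is a real cost of (b), and its importance depends on how much of the ranking it affects.

There are 4,950 possible pairs among 100 metabolites. In a sparse network, shared edges might number a hundred or two, so the overwhelming majority of negatives are pairs connected in neither group. AUROC is the probability that a true irrigated-only edge outranks a randomly chosen negative. It will therefore depend mostly on lifting true edges above those empty pairs, which requires power in the irrigated group.

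Consider a partial correlation of 0.1. Its expected Fisher statistic is about 1.4 with 200 rows and 3.5 with 1,200. Because PC removes an edge as soon as any conditioning set gives a nonsignificant test, such an edge will rarely survive under (a). Averaging over resamples recovers some information, but a small irrigated frequency is easily cancelled by chance appearances in the droughted bootstraps, dropping a true target below thousands of pairs scoring near zero. Under (b), it has a much better chance of standing clear. Shared edges rise too, but they are a small fraction of the negatives, and subtracting their droughted frequency still tends to place them below equally strong targets. Bootstrapping admits some spurious edges, though a full-size bootstrap inflates the null tests similarly in both groups. Option (c) sacrifices the same power as (a) for little in return.

Put (b) into the pipeline, drawing 1,200 irrigated rows with replacement, as it is the most likely to maximise AUROC with sparse, weak effects. When reporting the ranking, note that some high scorers may be shared edges that the smaller droughted sample missed.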